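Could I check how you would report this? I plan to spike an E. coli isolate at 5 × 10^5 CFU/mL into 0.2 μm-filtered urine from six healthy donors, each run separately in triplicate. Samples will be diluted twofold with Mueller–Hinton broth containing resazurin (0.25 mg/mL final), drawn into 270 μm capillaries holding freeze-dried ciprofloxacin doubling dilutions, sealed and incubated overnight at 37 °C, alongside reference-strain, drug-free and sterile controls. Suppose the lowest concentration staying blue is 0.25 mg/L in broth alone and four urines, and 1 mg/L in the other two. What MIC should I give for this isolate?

At first sight, this is an MIC of 0.25 mg/L with some scatter. But ordinary scatter is about one doubling dilution, and a fourfold rise that holds across triplicates in particular donors points to those urines.

Could their pH survive the dilution? Urine ranges from roughly pH 5 to 8 and carries its own phosphate buffer, while Mueller–Hinton broth is only weakly buffered. An acidic sample could easily stay near pH 6, where ciprofloxacin is more positively charged and enters E. coli less readily. That can raise the MIC severalfold, so both direction and size fit, although high magnesium could do the same. It matters, too, because going from 0.25 to 1 mg/L moves the same isolate from susceptible to resistant.

I'd measure the pH of all six mixtures, then retest those two adjusted to about 7.3, with the reference strain alongside. A return to 0.25 would implicate pH.

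So report 0.25 mg/L as the broth MIC by this method, and list 1 mg/L separately as a urine-dependent shift. Twofold dilution hasn't made the assay independent of the sample.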